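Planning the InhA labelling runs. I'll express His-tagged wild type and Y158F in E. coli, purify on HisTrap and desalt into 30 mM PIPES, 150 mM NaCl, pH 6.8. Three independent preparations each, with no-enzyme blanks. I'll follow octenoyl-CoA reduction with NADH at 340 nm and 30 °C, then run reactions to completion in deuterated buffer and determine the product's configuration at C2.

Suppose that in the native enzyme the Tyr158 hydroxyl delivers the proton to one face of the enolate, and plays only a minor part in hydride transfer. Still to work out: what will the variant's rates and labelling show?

Your two measurements report on different steps. Hydride from NADH goes to C3, giving the enolate, and a solvent-derived deuteron then goes to C2. On your premise, Y158F can still make the enolate but has lost its directed proton donor. An enolate is basic enough to take a deuteron from water, either in the pocket or after release, so product should still form.

One concern is that the substitution rearranges the site, making any change a sign of structural damage. To mislead you, it would have to displace the substrate or cofactor substantially. Removing a single hydroxyl while keeping the ring is conservative, so that is unlikely. Similar Km values and melting behaviour would be reassuring.

I would also consider host FabI, which your no-enzyme blanks cannot reveal and which would make stereospecifically labelled product. It would have to supply a sizeable share of the variant's activity. Trace carryover after HisTrap is unlikely to do that unless the variant is almost dead, which is not what I'd expect with water available as a donor.

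Finally, the 340 nm trace measures NADH consumption over repeated turnovers. Even with hydride transfer largely intact, it will slow if the enzyme must wait for the intermediate to be protonated or released. A lower rate therefore would not contradict your premise.

I expect Y158F to be active but clearly slower, plausibly by one or two orders of magnitude as a rough estimate, although the premise doesn't fix that number. Both enzymes should incorporate about one deuterium at C2. Wild type should give essentially one configuration, while the variant should give a mixture approaching 50:50, possibly with some residual bias because the pocket shields one face. That loss of stereocontrol, alongside a stereospecific wild type taken through the same incubation and workup, is your best evidence that Tyr158 delivers the proton.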